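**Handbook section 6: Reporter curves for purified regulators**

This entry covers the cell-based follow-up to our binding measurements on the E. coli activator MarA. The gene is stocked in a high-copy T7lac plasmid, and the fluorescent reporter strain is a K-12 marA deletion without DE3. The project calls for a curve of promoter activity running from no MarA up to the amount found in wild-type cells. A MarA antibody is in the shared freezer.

1. **Check the required range.** When modest expression above native is acceptable, it pays to titrate an existing T7lac plasmid with low-micromolar IPTG, since it can respond even without T7 polymerase. This curve runs from zero to native. The stock plasmid may exceed that whole range uninduced, so proceed with ordinary subcloning.
2. **Build a tightly regulated low-copy or chromosomal construct.** Use a host-recognized promoter. Few gene copies and strong repression make the bottom of the curve reachable.
3. **Grow an inducer series and harvest at OD600 0.6.** A common density keeps growth phase from confounding the comparison.
4. **Blot beside the wild-type parent and the deletion strain.** Normalize to total protein. These references mark the two ends of the range and show whether the uninduced construct leaks detectably.
5. **Read fluorescence with an insert-free control at each dose.** This exposes any effect of the inducer itself.
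6. **Plot activity against measured MarA.** Inducer concentration need not be proportional to protein abundance.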